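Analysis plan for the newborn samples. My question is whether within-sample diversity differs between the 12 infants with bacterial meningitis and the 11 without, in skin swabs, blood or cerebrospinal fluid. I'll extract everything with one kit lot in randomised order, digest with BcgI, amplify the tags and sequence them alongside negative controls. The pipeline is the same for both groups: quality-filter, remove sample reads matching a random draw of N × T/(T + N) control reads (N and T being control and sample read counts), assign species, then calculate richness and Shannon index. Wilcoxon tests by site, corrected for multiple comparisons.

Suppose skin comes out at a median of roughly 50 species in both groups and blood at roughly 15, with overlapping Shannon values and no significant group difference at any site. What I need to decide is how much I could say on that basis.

Let's follow what besides the infant contributes DNA. Swabs, tubes, extraction reagents and enzymes can all add some, and in blood or cerebrospinal fluid that can rival the genuine microbial signal. One kit lot and randomised order protect our comparison from batch bias, but leftover background could still dilute a difference. We therefore shouldn't call those 15 species a blood microbiome.

Could subtraction itself create or hide a difference? The draw depends on read depth, and a real organism such as E. coli can also occur in blanks. However, we apply the same rule to both groups and remove only matching sequences. To hide a sizeable richness difference, it would have to erase several genuine species preferentially from one group, which we have little reason to expect. Shannon index is more sensitive to losing a dominant organism, so we can compare depths and unsubtracted results as a quick check.

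The larger limit is what 12 versus 11 infants can reveal. As a rough estimate, we need a difference of 1.2 to 1.3 standard deviations for 80% power, and more after correction, so moderate differences could easily be missed.

We can say that we detected no difference in within-sample diversity between the groups at any site, with median richness around 50 species on skin and 15 in blood. We should give the group differences with confidence intervals. That does not establish equivalence or shared composition, since equally diverse samples can contain quite different organisms.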